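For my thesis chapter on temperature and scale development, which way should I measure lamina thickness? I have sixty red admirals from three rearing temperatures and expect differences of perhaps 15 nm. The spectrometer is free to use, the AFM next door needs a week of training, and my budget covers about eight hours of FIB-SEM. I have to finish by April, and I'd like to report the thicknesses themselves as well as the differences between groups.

Use the spectrometer for all sixty butterflies, and spend the FIB-SEM hours calibrating the absolute thicknesses on a subset. I'd skip the AFM, since it measures surface height and needs a clean step through the lamina to give thickness. For a lamina near 170 nm, an extra 15 nm moves the reflectance minimum by about 45 nm, which is easy to detect.

You will need the spectrometer coupled to a microscope, with a spot smaller than one scale. Take five to ten scales of one type from the same wing position on each animal, and measure them from the underside, where the lower lamina is exposed. Choose a pale patch if your question allows, because pigment complicates the fit. Use a low numerical aperture, ideally 0.3 or less, and a mirror or silicon reference. Fit a thin-film model over roughly 450 to 750 nm, with a chitin index near 1.56, trying a range of starting thicknesses. Mix the temperature groups within each session and code the samples.

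Fitted thicknesses can run about 20 to 25 nm above sectioned ones, because real laminae can reflect further to the red than an ideal film. A constant offset cancels between groups but matters for your absolute values. It may not hold for every species or setup, so measure your own before subtracting anything.

Eight hours of FIB-SEM might give you nine to twelve sections, so choose three or four scales per temperature, spanning the thickness range. Record their spectra first and photograph the spots so you can cut in the same places. Mount and coat them beforehand, deposit a protective cap, finish at low current, and correct for viewing tilt. Agreement supports your absolute values, and a consistent offset gives you a calibration. Check it on scales left out of the calibration, and report both raw and corrected values. An offset that varies by group could mean temperature has changed the pigmentation too.

Treat the butterfly as your replicate, accounting for sex and family if known. Twenty per group gives good power for 15 nm if the standard deviation between animals is about 15 nm or less.

Pilot two animals per group now, and book the FIB as two sessions well before April. If the spectra have no usable features, ordinary SEM of fractured scales viewed edge-on is the cheaper fallback.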